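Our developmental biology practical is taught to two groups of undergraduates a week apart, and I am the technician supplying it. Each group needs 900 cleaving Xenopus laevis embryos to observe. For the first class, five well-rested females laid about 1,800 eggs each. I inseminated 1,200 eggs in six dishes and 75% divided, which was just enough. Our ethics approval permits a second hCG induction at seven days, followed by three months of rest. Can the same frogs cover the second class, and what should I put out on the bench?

Those five frogs should cover it, but put out ten dishes this time, with a few in reserve.

Start with supply. They produced about 9,000 eggs, and you can count on roughly that again on average. People often expect a meagre clutch so soon after the last, but the ovary keeps oocytes at all stages of growth, and a single ovulation does not noticeably restrict the next.

Next, lower your expectation of how many will divide. Take about two-thirds of the earlier proportion, using 0.65 as the multiplier. Your 75% becomes about 49%. With the same six dishes, you could have fewer than 600 embryos when the students arrive.

Then work backwards from the class requirement. The number to inseminate is the embryos wanted divided by the adjusted proportion, so 900 / (0.65 × 0.75) comes to about 1,850 eggs. At 200 per dish, round up to ten dishes and prepare enough sperm for those and the reserves. You would only need extra frogs if the requirement approached the whole supply.

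On the morning, set up two dishes from each female and mark which is which. Clutches differ enormously, so avoid relying on one. Start early enough to score about 200 eggs per female at first cleavage and still fertilise another round before teaching begins.

Bear in mind that the lower cleavage rate is a precaution with modest support, whereas the repeat egg yield is firmer. The multiplier also comes from eggs laid into saline, which tend to fertilise less well, so it may not carry over exactly to a rate as good as yours. To find out, keep records over several runs of the course and divide average second-class cleavage by average first-class cleavage. When a colleague has eggs from rested females that day, test them with your sperm to separate a frog effect from a poor preparation.

Afterwards, give the frogs their full rest, as the second ovulation is an added stress.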